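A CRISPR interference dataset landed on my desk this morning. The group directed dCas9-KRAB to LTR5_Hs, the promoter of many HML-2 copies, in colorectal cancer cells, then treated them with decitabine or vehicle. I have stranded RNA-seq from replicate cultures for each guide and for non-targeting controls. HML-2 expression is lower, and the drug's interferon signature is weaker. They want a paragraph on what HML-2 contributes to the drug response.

The natural first move is to check predicted guide binding sites and then credit HML-2. Yet other endogenous retroviruses could fade without dCas9 ever binding them, if they depend on interferon or NF-κB. I can't assume this unconfirmed feedback, but I can look for the decline.

I'll count reads for every expressed family, related or not, retaining multimappers within families and excluding those shared with HML-2. After normalizing to host genes, I'll estimate guide-versus-control fold changes and confidence intervals under both treatments. Should other families fall, my paragraph will link the weaker response to their combined reduction following HML-2 targeting.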